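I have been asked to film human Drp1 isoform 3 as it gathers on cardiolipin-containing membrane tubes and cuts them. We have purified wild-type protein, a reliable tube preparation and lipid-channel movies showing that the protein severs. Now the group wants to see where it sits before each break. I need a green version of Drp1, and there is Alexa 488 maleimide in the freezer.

I could label the cysteines, add unlabeled protein and look for cuts. But the unlabeled protein could do all the cutting, so my probe must first prove itself alone.

Alexa 488 maleimide, at tenfold excess for an hour at room temperature, essentially abolishes lipid-stimulated GTPase activity. BODIPY-FL iodoacetamide can spare it but may cause aggregation. Monomeric EGFP impairs Drp1 at either end. Results differ between labs, so I will compare both fusions myself, starting with solubility and aggregation.

Beside wild type, I will follow phosphate release by malachite green at 37 °C, using 1 µM probe and 1 mM GTP, with and without liposomes (100 µM lipid, 25% cardiolipin). If the rate with liposomes divided by the rate without is near one, that probe is out. Absolute rates matter too. It must also stay on tubes after a ten-minute incubation and a wash.

If the C-terminal fusion passes, I will mix it 1:1 with unlabeled Drp1, reducing its share if cutting lags behind wild type at matched radii.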